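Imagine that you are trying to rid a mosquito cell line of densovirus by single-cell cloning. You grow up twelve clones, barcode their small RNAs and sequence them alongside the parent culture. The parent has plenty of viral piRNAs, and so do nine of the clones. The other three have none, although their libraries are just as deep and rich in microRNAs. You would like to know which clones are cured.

So far, you can't say. Those three may have lost the virus, or they may still carry it and make no small RNAs from it. Infected cultures of one line can differ that completely, though we have too little evidence to say how often. Beautiful libraries won't separate those possibilities.

So write "undetermined" on the tubes, extract DNA from each clone, and run PCR for two viral regions and a host gene. Include known viral DNA and a water blank. Believe a confirmed positive, and keep as candidates only clones that test negative with working controls.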